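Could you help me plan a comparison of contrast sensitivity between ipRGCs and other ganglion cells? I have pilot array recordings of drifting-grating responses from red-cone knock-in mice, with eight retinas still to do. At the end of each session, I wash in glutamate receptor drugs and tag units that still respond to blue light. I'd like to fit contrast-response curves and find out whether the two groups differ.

Settle the group labels before fitting anything. Your tag probably catches mostly M1 cells, leaving about two thirds of putative ipRGCs in the comparison group. Their melanopsin currents are probably too small to evoke spikes once synaptic drive is gone. The remaining retinas need an additional, drug-free classifier.

1. Build two lights with equal excitation of each cone opsin but high versus low melanopsin excitation. Both must transiently saturate rods.
2. Allow 90 minutes of dark adaptation. Before any drugs, interleave ten 10 s presentations of each light, leaving 80 s of darkness between them.
3. Tag units that fire more for the high light in its final 5 s or the next 10 s (t-test, p < 0.0025), unless the first 0.5 s shows a comparable gain. If many units differ at onset, fix the cone match or brightness.
4. Once your gratings are also finished, wash in 80 µM DNQX with 130 µM DL-AP4 until 500 ms flashes evoke nothing.
5. Give ten 10 s pulses of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Move a 10 s window from onset to 15 s past offset, tagging units whose peak beats the prior 10 s baseline (p < 0.0025).
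6. Put every unit with either tag in the putative ipRGC group. Few will earn both, so don't insist on agreement.

Now fit your curves, allowing for clustering by retina. Also show blockade-positive (probably M1-enriched) and spectral-only (putative non-M1) units separately. Those labels are provisional, and a spectral tag doesn't establish intrinsic photosensitivity. Call the remainder "no detected melanopsin input", since M5 cells may hide there. Keep the pilots separate.

Not every lab sees the same pattern, so try this on melanopsin knockouts too. Perhaps a third of tags could be spurious, which would blur your comparison, so tighten thresholds against that control.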